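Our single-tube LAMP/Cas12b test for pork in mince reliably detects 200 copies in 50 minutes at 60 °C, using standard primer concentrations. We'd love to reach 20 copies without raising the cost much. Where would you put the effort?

I'd start by giving LAMP a head start, since Cas12b can destroy early amplicons. In order:

1. Try half and a quarter of your Cas12b/guide concentration, keeping the reporter constant. Alongside, run 20 copies with LAMP dye and no Cas12b.
2. If only LAMP alone succeeds, try a guide with a suboptimal PAM, or hold Cas12b in the cap (heated lid off) and spin it down after 30 minutes.
3. If LAMP alone fails, add loop primers if missing, then test 6 to 8 mM total magnesium and 40 mM guanidine hydrochloride. Redesign primers last.

Screen with six replicates, then confirm at least 19 of 20 positives in mince extract, with clean pork-free controls. If your target is nuclear, switching to a mitochondrial one detects much less pork at the same copy limit.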